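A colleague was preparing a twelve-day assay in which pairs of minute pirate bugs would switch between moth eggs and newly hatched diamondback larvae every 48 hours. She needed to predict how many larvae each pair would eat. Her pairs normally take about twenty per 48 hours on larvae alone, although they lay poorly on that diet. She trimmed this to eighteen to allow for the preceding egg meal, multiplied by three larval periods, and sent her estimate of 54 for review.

This estimate is probably about three times too high. The baseline describes underfed bugs. After two days on eggs, they can mostly sit out two days of inferior prey, even with no other food present. Multiply the baseline by about 0.3, giving six larvae per period and eighteen altogether. That is 15% of what twelve days on larvae alone would give. The factor has narrow support, so check it by offering a surplus for several cycles and counting survivors at each change, corrected for losses in dishes without bugs.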